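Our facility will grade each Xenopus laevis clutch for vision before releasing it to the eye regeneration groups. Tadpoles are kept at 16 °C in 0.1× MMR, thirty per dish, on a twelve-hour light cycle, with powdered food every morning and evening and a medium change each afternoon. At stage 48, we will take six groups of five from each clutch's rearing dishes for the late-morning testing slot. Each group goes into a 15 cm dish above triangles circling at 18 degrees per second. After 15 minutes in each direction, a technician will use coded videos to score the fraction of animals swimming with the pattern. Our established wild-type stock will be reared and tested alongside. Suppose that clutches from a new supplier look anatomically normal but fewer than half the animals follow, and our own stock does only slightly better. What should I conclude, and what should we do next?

I could not conclude that the new clutches see poorly, because my own stock has nearly failed the same test. Normal anatomy does not prove normal vision, but two unrelated stocks performing badly points first to something they share. With six groups per clutch, the small difference between them could easily be noise.

Coded videos make scorer bias unlikely, and running both directions covers a turning preference. The light cycle is ordinary, and by stage 48 the visual system should support following. The pattern speed seems reasonable too, although I have not yet shown that this display drives a strong response.

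What concerns me more is that the score requires animals to swim as well as see. Mine come straight from dishes that received powdered food that morning and will not be cleaned until afternoon. Recently fed tadpoles may hang head down and filter, largely ignoring a pattern they see perfectly well. Keeping them at 16 °C could also make them sluggish. Either would depress both stocks together. I lean towards feeding, given the timing, but that is only a suspicion. It is also the cheaper one to test, and changing temperature at the same time would blur the answer. Simply testing more animals would only measure the same weak response more precisely.

I will record these clutches as ungraded and hold them, with no complaint to the supplier. Next I will split a clutch of our own stock, moving half into clean, food-free medium the evening before testing while the rest feed as usual, and test six groups from each half in the same late-morning slot. If the unfed animals follow clearly and reliably, I will adopt that preparation and regrade the new clutches beside stage-matched controls. If they do not, I will repeat the comparison with animals acclimated to about 21 °C before trusting any grade.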